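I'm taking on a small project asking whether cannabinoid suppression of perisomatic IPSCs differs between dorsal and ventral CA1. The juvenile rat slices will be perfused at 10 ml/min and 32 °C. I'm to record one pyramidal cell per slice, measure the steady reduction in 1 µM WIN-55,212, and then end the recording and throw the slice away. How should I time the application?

WIN washout matters when another measurement has to follow in the same slice, which is when a brief pulse and confirmed recovery are useful. My recordings end in WIN, so an ordinary sustained application is right, and cutting it short could underestimate the steady effect.

I'll record a stable 5-minute baseline and leave 1 µM WIN on until the amplitude levels off. After averaging each period with failures included, I'll calculate suppression as 1 − plateau mean / baseline mean. Then I'll rinse the rig as usual and compare the dorsal and ventral values.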